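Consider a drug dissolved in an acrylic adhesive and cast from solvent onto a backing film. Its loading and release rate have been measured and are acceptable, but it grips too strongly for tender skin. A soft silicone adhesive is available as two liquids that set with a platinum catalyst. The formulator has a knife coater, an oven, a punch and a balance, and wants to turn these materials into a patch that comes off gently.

Begin with what happens during removal. The pull passes through two interfaces, acrylic to silicone and silicone to skin, and the weaker tends to open. Cured silicone gel is designed to let go easily, and it probably treats acrylic much as it treats skin. A separately cured, laminated layer can therefore stay on the wearer. A liquid can wet and anchor before it crosslinks, so the silicone should be coated uncured and set on the matrix itself.

That choice exposes the catalyst to whatever the matrix contains. It follows that the acrylic must be well dried, and that a thin coat, lying almost wholly near the interface, has little margin against incomplete cure. These constraints give the procedure.

1. Bring an even matrix below 1% residual solvent, trying 80 °C for an hour. Once cool, fix it face up on a flat, heat-tolerant carrier.
2. Blend the two liquids 1:1, remove the air, and coat within the pot life, roughly half an hour at 25 °C.
3. Using a blade that overhangs the matrix, lay down 15–20 mg/cm². At 10 mg/cm², success depends on the process.
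4. Cure at 80 °C for 20 minutes or 100 °C for 10.
5. Verify the amount deposited. Equal discs with and without the coating differ only by their silicone, so area weight = (coated mass − uncoated mass) / disc area. Reset the gap accordingly.
6. Add a low-density polyethylene liner after curing, then cut.
7. Stick down and peel a sample. Residue calls for another look at drying, thickness and cure. Assay drug content and release as well.

The anchoring explanation is likely rather than proven, and the evidence against lamination covers one material pair. Peeling both constructions will test it for yours. These starting settings suit Liveo MG 7-9850 on DURO-TAK 87-2852, and drugs that evaporate, degrade with heat or poison platinum need separate trials.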